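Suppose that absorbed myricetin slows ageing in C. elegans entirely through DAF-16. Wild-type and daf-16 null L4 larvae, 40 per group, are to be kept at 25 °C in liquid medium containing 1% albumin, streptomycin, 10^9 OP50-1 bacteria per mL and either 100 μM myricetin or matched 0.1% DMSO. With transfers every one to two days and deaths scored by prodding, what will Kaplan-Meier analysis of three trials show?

If this experiment misled you despite healthy vehicle controls, one explanation would be that myricetin put the worms off their food. DMSO controls would not reveal that, and the mutant would not fully settle it, because some forms of dietary restriction also need DAF-16. However, intake would have to fall substantially and for much of adult life. The worms are suspended in 10^9 bacteria per mL, regularly renewed, with no untreated food to move to, and nothing here suggests lasting suppression of pumping. Mild aversion would hardly do it, so I think this is unlikely. Normal pumping and body size would be easy to confirm.

The opposite error would be a false negative because too little myricetin reached the worms. Albumin at 1% is roughly 150 μM, enough to bind much of the 100 μM dose, and myricetin oxidises in aerated medium. But binding is reversible, and a plausible dissociation constant of around 10 μM would leave roughly 10 to 15 μM free. Worms also swallow the medium, including bound compound, while albumin helps keep it dissolved. Transfers into freshly dosed medium restore exposure every day or two. These losses could reduce the effect, but near-complete loss of exposure would be needed to erase it, and there is no good reason to expect that.

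Given your premise, the wild-type Kaplan-Meier curve should shift to the right with myricetin, with longer median survival. The daf-16 null worms should die earlier than wild-type controls, and their treated and vehicle curves should essentially overlap. The size of the benefit cannot be derived from the premise, but about 120 worms per condition across three trials should detect an extension of roughly 15 to 20% with a log-rank test stratified by trial. A genotype-by-treatment interaction is the direct test of DAF-16 dependence.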